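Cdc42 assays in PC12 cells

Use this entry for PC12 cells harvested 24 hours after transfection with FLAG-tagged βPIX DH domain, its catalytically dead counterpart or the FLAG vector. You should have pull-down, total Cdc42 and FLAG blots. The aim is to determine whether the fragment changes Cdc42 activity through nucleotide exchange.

A quick wild-type versus mutant comparison could report "no effect" when both activate Cdc42. Myosin II holds GEFs inactive through their DH domains, and either fragment may set them free. Not every lab sees this, so confirm it here.

1. Note what the fragment binds, because soaking up an inhibitor predicts activation.
2. Above all, express pulled-down/total Cdc42 relative to the FLAG vector. Equal rises at equal fragment levels point away from catalysis.
3. Precipitate native βPIX with an antibody directed outside the DH domain. Displacement should reduce myosin IIB per βPIX.
4. Apply blebbistatin at 50 µM for 30–60 minutes as an independent means of release.
5. Blot for Rac1 as well, since freed GEFs may act on it.
6. Standardize feeding and harvest times, because nerve growth factor transiently dissociates the complex.
7. Test whether displacement persists under dominant negative PAK1 and whether depleting GEFs, possibly several, weakens activation. Active Cdc42 can itself cause the loss of binding.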